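Ranking T cell receptors by sensitivity usually means stimulating cells and measuring a surface marker, CD69. Since the marker climbs towards a plateau, an overnight incubation lets a weak receptor catch up with a strong one. Reading at about four hours preserves the distinction.

More broadly, the gap between two samples has its own time course, and may be widest long before a convenient endpoint.

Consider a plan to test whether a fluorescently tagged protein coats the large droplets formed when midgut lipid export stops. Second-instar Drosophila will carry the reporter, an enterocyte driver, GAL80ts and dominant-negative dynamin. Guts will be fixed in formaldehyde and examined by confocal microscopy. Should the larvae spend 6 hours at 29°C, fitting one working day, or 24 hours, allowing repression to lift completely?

The longer schedule judges a triggered response well after its onset, when continuing turnover may have removed the contrast. Blocked and control guts correspond to the two receptors, and droplet load to the marker. With little contrast left, we would find few coated droplets and might reject a good reporter.

The comparison is imperfect in one practical respect. A plateau leaves the signal in place, so a late sample still shows that a response occurred. Here the signal itself recedes. Dynamin blockade produces droplets within 3–6 hours, but they are strongly reduced by 24, possibly because lipid uptake also becomes impaired.

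Choose 6 hours. Rear larvae at 18°C until almost the required stage, then transfer them and driver-only controls to prewarmed food. Before scoring the reporter, check in Nile red-stained siblings that large droplets fill most of the posterior midgut.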